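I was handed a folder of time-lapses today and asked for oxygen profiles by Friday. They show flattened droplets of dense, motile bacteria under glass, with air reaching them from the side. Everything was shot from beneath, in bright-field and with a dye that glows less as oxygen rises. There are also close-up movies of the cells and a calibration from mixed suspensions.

Applying the calibration everywhere is tempting, but what happens in the middle? Cells run out of oxygen, quit swimming and pile up in my light path. I'd mistake their shadow for oxygen, and mixed suspensions can't stand in for a pile.

I therefore need a boundary that doesn't depend on the dye. I'll take it from bright-field, frame by frame since it moves, and check the close-ups for stillness. Inside, I'll write "anoxic, inferred". Only the swimming ring gets converted, and its profile should fall to roughly zero at my line.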